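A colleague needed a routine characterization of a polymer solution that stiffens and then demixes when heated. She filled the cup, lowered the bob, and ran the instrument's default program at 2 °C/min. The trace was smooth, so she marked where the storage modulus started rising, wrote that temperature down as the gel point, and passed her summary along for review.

Taking one quick ramp at face value is common, but a smooth trace can hide a shifted temperature axis. Her value may actually be too low, conceivably because the sensor trailed the solution. Evidence across labs is inconsistent, so she should determine the sign on her own rheometer. I recommend fresh loadings at several rates down to 0.2 °C/min, retaining only the plateau where further slowing changes nothing. She should also withdraw the words "gel point," because the rise can belong to a pre-gel state that is still fluid and clear.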